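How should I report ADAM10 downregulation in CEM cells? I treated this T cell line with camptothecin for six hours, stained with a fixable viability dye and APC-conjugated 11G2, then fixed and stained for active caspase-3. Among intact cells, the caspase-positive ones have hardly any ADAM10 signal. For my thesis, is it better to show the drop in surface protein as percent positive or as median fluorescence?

Either graph would claim a protein loss that you haven't established. Clone 11G2 can barely stain apoptotic T cells even as their ADAM10-dependent shedding climbs. The likely, though unproven, reason is that externalized phosphatidylserine holds its binding site too close to the membrane.

Repeat the experiment with an antibody against a different extracellular ADAM10 epitope. Most importantly, validate it, because it might be masked too. It should be negative on knockout cells and agree with surface biotinylation and denaturing ADAM10 blots from equal numbers of sorted, intact live and apoptotic cells.

Stain cold, unfixed cells with each antibody in parallel, adding viability dye and annexin V, with calcium present. Leave annexin out of one tube to check interference. Then fix, permeabilize and stain caspase-3. In dye-excluding cells, calculate (apoptotic median − apoptotic background) / (live median − live background) for each antibody.

Comparable drops support downregulation, whereas a much deeper drop with 11G2 supports masking. If you can't repeat it, describe reduced 11G2 epitope accessibility and state that abundance is unknown.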